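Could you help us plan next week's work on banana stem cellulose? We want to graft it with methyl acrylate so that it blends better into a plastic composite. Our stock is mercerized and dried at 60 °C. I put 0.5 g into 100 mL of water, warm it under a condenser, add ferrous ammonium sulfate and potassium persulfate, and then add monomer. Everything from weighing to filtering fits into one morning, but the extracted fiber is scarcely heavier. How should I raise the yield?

The standard response to a weak radical reaction is to degas it, but that leaves your fiber just as inaccessible as before. Oven drying has probably closed its pores. Cellulose in that state may gain almost nothing, yet nearly double its weight when grafted after reswelling.

On Monday, start two 0.5 g portions stirring gently, each in 100 mL of room-temperature water. Leave them for 24 hours.

On Tuesday, graft them in that water alongside two freshly wetted portions. Use condensers in a hood, without nitrogen. Give each flask equimolar iron and persulfate, initially a few millimolar, for 10–15 minutes at 40 °C. Feed in distilled monomer to 0.24 mol/L, then allow two hours at 55–65 °C.

Wash the products, Soxhlet-extract with acetone for 72 hours, dry, and compare percentage weight gains.

Banana fiber may need a different soak, because the best duration is not established. Lengthen it until the gain stops rising. Should yields remain poor, verify the temperature, persulfate and heating time, and only then try excluding air.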